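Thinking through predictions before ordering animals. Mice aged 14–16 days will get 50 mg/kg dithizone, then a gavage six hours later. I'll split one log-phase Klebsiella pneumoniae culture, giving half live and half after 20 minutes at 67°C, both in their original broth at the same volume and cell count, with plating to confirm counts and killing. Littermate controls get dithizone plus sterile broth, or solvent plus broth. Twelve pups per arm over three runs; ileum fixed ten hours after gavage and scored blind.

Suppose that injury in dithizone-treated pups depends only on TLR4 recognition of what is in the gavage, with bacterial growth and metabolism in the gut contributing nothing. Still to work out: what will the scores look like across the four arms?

The comparison rests on whether the killed half delivers as much active lipopolysaccharide as the live half, since that is what TLR4 detects. A shortfall would lower its scores and make viability look necessary. But lipopolysaccharide is very heat stable, and destroying it takes conditions far harsher than 20 minutes at 67°C. Heating can shed some from the outer membrane, which would matter if I pelleted and washed the cells. Here they stay in their original broth, so anything shed still goes into the pup. Both halves come from one culture at the same volume and count, and any increase from growth after gavage contributes nothing under my assumption. The effective doses are therefore matched.

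I expect dithizone plus live bacteria and dithizone plus killed bacteria to give clearly raised, similar injury scores, with overlapping distributions across the three runs. Dithizone plus sterile broth should score low, since it supplies little TLR4 ligand, and solvent plus broth should sit at baseline. Killing the bacteria should give no protection.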